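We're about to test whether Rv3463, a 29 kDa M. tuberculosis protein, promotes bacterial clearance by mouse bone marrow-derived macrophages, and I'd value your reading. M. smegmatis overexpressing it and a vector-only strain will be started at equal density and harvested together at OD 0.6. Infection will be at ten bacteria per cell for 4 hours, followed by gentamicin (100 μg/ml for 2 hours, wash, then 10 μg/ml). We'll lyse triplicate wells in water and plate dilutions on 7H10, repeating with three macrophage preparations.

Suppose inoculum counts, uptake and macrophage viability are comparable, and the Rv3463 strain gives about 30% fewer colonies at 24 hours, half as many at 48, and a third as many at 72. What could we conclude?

Colony counts reflect both replication and death, so an expression burden could imitate better clearance. However, strains started at equal density and reaching OD 0.6 together have grown at essentially the same rate, and comparable inoculum counts show similar viability. A general defect costing 30% per day should have been noticeable in that culture, making simple burden an unlikely explanation.

Differential recovery is another possibility, since a protein that altered the envelope could change clumping or tolerance of water lysis. That would need to remove two thirds of the colonies by 72 hours while leaving the inoculum and uptake counts matched. Mycobacteria tolerate brief water exposure well, and a handling loss should give a fairly constant ratio, whereas this gap widens steadily. Comparable macrophage viability also argues against dying cells exposing one strain to more gentamicin.

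The supported conclusion is that Rv3463 expression reduces the net intracellular survival of M. smegmatis, by about threefold at 72 hours, consistent with enhanced macrophage clearance. Counts falling below the post-uptake value would indicate net killing, while a slower rise would indicate growth restriction. Whether the macrophages become more active or the bacteria more susceptible to their defenses is the next question, approachable by testing purified Rv3463 on macrophages infected with the vector strain.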